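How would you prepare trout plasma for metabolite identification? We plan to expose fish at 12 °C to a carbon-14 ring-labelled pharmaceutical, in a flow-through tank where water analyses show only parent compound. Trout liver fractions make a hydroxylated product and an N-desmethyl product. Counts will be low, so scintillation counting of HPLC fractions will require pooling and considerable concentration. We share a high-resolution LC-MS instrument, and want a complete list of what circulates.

Best answer: People usually worry that fish take up breakdown products from the tank, but your water contains only parent.

The concentration stage matters more, because it leaves a mixture standing through round after round of treatment. Short-lived members can become longer-lived ones before you ever separate them. Something similar happens in yeast membrane assays, where a fatty acid newly joined to coenzyme A is cut loose by other enzymes, and so seems hardly to have been transferred.

Having hydroxylation alongside N-demethylation makes me wonder whether your hydroxyl sits on the N-methyl group. If so, loss of formaldehyde would turn one of your candidates into the other. You would recover the counts, see a believable profile, and omit a circulating compound.

That is probably how extended workups for accelerator mass spectrometry lose hydroxylated metabolites from human plasma. It needs checking in trout, so use two preparations.

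Freeze some plasma from each sampling time before pooling, and concentrate the remainder for counting. When the LC-MS is free, thaw the reserved portions, do one cold protein precipitation, and inject promptly with no drying step. Run the concentrate in the same session. Look for parent plus 15.995 Da and parent minus 14.016 Da, and verify retention times and fragments. If the hydroxylated compound shows only in the quick preparation, list it as circulating but unquantified, and note that the N-desmethyl counts may include it.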